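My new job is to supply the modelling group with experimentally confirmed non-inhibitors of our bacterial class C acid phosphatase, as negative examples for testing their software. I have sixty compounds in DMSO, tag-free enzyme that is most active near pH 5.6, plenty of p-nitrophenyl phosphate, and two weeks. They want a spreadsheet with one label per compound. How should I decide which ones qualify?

A single label is going to outlive the conditions that produced it. My instinct is to measure wherever the enzyme runs best, but that choice only makes activity easy to see. A molecule that does nothing there may act elsewhere, so negatives collected in one place can include hidden positives.

If I worked only at pH 5.6, some of my supposed non-inhibitors might be real inhibitors, and the software would be marked wrong for recognising them. Even a faster rate wouldn't make a safe negative. A ligand can stimulate this kind of phosphatase at its acidic optimum and inhibit it at pH 8. That knowledge rests on one enzyme and one ligand, with no established explanation, so I have no way of guessing how many labels would be affected.

Each compound will have to earn its label in both 50 mM acetate at pH 5.6 and Tris at pH 8. I'll test at 100 µM, and at 1 mM where solubility allows, after finding a linear time course in each buffer. Samples of 60 µL will go into 100 µL of 3 M NaOH for reading at 405 nm, with blanks and DMSO controls for each pH. Stimulators get set aside for a dose series. Only compounds that inhibit under none of these conditions will qualify, and the spreadsheet will state the conditions tested.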